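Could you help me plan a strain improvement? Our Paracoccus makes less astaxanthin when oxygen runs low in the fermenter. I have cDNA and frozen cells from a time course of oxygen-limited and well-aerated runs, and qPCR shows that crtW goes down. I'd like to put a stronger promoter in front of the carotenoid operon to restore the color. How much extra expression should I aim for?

The usual calculation inverts the crtW fold change, but that assumes the whole operon fell with it. Other crt genes may be steady or rising despite being co-transcribed.

Before cloning, assay each crt gene throughout your time course. Plot its reference-normalized change, with confidence intervals, against astaxanthin per cell. If all fall together, their shared drop suggests a starting promoter strength. If they diverge, first try restoring those that decline with the pigment. Treat either construct as a test, since astaxanthin synthesis itself also needs oxygen.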